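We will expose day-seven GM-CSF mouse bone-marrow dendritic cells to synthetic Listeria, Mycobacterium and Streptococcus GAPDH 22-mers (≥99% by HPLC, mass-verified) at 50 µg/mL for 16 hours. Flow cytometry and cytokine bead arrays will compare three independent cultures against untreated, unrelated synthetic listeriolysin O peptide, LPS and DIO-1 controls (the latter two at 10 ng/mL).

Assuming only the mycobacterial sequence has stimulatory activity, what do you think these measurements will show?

HPLC purity and mass verification do not measure endotoxin, to which these cells are very sensitive. However, chemical synthesis involves no bacterial expression host, and contamination from shared water or handling would also activate the other GAPDH and listeriolysin O cultures. A false sequence-specific response would require one stock alone to be contaminated, which nothing here suggests.

The mycobacterial peptide should therefore raise CD40, CD80, CD86 and MHC class II, along with inflammatory cytokines such as TNF and IL-6, across the three cultures. The Listeria, Streptococcus and listeriolysin O peptides should remain near untreated levels. LPS should activate strongly, and DIO-1 should also stimulate if active at that dose.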